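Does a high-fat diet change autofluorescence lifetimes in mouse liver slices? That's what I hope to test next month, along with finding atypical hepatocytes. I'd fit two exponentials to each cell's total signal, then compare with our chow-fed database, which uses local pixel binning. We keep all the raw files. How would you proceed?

Reanalyze both diets with one method and algorithm, at similar photon counts. In healthy retinal pigment epithelium, whole-cell fitting lengthens mean lifetimes relative to local binning despite good fits, and such an offset could mimic a diet effect.

Results aren't uniform between labs, so try several slices both ways and check repeatability between half-acquisitions. Individual retinal cells give repeatable phasors but unsteady components. Unless your fits hold up better, report components as image means and find atypical hepatocytes by phasors, their decays' normalized Fourier coordinates at the laser pulse frequency.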